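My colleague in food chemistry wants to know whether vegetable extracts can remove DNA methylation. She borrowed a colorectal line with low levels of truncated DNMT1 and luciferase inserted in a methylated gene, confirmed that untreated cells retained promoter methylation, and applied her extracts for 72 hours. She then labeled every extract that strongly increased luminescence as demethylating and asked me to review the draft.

Nearly everyone would start by equating brighter wells with lost methylation. In this line, however, an extract that inhibits class I HDACs, EZH2 or EED could raise luminescence around tenfold or more with methylation untouched. The shortened DNMT1 probably anchors repressors poorly, although that explanation is unproven and the evidence is narrow. Checking untreated DNA cannot exclude this priming.

She should compare extract-treated and vehicle-treated promoters by bisulfite sequencing, including mocetinostat and decitabine as contrasting controls. Extracts that induce without lowering methylation should be relabeled as candidates for chromatin-mediated derepression.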